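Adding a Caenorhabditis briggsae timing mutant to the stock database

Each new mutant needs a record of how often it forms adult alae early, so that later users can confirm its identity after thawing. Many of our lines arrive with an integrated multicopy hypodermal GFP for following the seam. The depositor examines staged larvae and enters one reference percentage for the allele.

A percentage taken straight from the GFP line could label a strong allele as weak. In C. elegans lin-42 nulls, some hypodermal arrays, including scm::gfp, remove most early alae, while another leaves them intact. Whether C. briggsae behaves similarly needs checking.

1. Recover the mutant without GFP, because this defines the baseline.
2. Score at least 20 of each line by DIC, equally fed and staged, to isolate the array's effect.
3. Compare any-alae and complete-alae frequencies by Fisher's exact test, since either may shift.
4. Enter values under full genotypes, because penetrance may not transfer between reporters.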